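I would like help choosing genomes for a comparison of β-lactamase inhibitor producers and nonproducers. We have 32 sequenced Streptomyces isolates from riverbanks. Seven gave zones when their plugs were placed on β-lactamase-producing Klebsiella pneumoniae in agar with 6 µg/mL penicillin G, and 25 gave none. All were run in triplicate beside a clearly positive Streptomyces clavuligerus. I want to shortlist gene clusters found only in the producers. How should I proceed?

Recheck your 25 nonproducers before comparing any genomes. Your penicillin dose can miss weak activity, probably because partly inhibited enzyme still protects the lawn. If even one weak producer sits in the negative group, your filter could discard the very cluster you want. Neither triplicates nor a strong control rule that out.

First, regrow all 32 on soy agar and take plugs at days 7–8, plus earlier and later if you can. Production may be brief and may not occur in broth.

Next comes the decisive step. Run the plugs on matched plates at 0, 6 and 60 µg/mL penicillin G, using 0, 10 or 100 µL of 60 mg/mL stock for each 100 mL of agar. Add sterile plugs, which must give no zone, and a known weak producer if you can get one. The lawn must stay confluent at 60. That dose has limited support, so if the lawn thins, titrate and take the highest dose giving even growth.

Then relabel the isolates. Those with penicillin-dependent zones at both doses are candidates, and those active only at 60 are candidates with a weaker or scarcer inhibitor. Any that clear the penicillin-free plate make an antibiotic and remain unresolved, since it could mask an inhibitor. Label the rest "not detected," with medium, ages and doses.

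Confirm candidates and examine unresolved isolates by testing whether their extracts block nitrocefin hydrolysis by cell-free Klebsiella extract, alongside a solvent control. Extract with methanol, as ethyl acetate may miss polar compounds. Separately, look for clavulanic acid by HPLC of imidazole-derivatized aqueous extracts, because a zone does not identify the compound.

Finally, compare confirmed producers, divided by clavulanic acid status, with the "not detected" group. Rank clusters by association instead of demanding complete absence from that group, since a cluster can be present but silent.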